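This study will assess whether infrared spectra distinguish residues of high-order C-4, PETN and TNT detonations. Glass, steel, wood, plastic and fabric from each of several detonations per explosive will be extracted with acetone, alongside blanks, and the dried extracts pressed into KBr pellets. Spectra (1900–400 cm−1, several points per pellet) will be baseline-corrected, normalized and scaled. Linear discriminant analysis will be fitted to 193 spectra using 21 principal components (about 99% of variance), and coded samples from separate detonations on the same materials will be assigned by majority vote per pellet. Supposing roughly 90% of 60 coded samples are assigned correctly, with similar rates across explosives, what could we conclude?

Principal components summarize whatever varies among the spectra, including material extracted from surfaces, and discriminant analysis finds the combinations that separate the training classes. With 21 components and repeated spectra from each pellet, a good training fit could partly reflect noise or background. To inflate the coded result, however, those features would have to track explosive identity in fresh detonations. Noise will not recur that way, and the same five materials are used for every explosive, so recognizing the surface does not reveal the class. Any cost of overfitting is already included in the coded score.

About 54 correct out of 60, against roughly 20 by chance, would therefore show that the spectra distinguish high-order C-4, PETN and TNT residues on these materials under the tested conditions. Similar rates across explosives mean that no single easy class carries the result. We will report about 90% accuracy per pellet, with a rough 95% interval of 80–95%, widened somewhat where samples share a detonation, and conclude that the method generalizes to new detonations of this kind.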